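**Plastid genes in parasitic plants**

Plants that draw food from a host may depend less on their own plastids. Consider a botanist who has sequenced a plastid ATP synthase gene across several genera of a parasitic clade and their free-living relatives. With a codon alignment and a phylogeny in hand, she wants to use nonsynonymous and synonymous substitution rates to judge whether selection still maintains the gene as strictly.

Such sequences accumulate changes along lineages whose needs can diverge long after parasitism begins. RELAX compresses all test lineages into one exponent, K, so one genus can produce significant intensification (K > 1) while another is relaxing (K < 1).

Before interpreting the overall fit, divide the parasites at their deepest reliable splits, avoiding tiny groups. Test each division against an identical, explicitly designated free-living reference, with the remaining parasites unassigned, and apply a multiple-test correction. Generalise only when the estimates point the same way. Otherwise, describe each division individually.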